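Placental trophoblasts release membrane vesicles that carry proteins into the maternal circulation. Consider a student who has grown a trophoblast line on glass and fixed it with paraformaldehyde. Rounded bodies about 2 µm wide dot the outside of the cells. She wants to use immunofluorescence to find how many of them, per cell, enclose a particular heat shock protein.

The objects being counted sit outside the cells, where fixation secures them poorly. On macrophages, as little as 0.01% SDS with 0.004% Triton X-100 can release such bodies while the cells stay put, so standard permeabilization is unsuitable. She should apply PBS containing 0.0015% SDS and 0.0006% Triton for 8 minutes at room temperature, followed by one careful wash. Her tally will still understate the original number, perhaps by half. These conditions are unproven in trophoblasts, so she should confirm internal labeling and measure retention by counting in transmitted light before and after staining.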